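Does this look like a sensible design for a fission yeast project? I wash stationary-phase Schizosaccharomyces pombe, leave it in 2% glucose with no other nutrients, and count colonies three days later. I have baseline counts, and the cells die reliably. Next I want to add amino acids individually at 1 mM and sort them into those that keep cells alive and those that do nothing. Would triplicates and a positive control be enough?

Settle the sugar concentration first. In budding yeast, about 10 mM glucose can kill as thoroughly as 2% (110 mM), yet the higher dose can hide roughly a thousandfold rescue. Triplicates would repeat that false negative, and a powerful positive control could work regardless. The evidence comes from one budding yeast background, so check your species as follows.

Holding culture age, density, temperature and time constant, try 0, 2, 4, 6, 8, 10, 20 and 110 mM glucose. Take the lowest concentration giving maximal killing, making sure you haven't simply run out of colonies to count. Test your amino acids there and at 110 mM.

Use about 1, 10 and 110 mM of each where solubility permits, since poor nitrogen sources may need the most. Keep arginine to 1–10 mM because it can inhibit growth, and include sugar-free controls.

Divide final by initial counts to get survival, then compare log10(treated survival / untreated survival) between glucose doses, with confidence intervals. Verify that the low-dose tubes still contain glucose. Anything that works only there belongs in a third category, dose-dependent protection.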